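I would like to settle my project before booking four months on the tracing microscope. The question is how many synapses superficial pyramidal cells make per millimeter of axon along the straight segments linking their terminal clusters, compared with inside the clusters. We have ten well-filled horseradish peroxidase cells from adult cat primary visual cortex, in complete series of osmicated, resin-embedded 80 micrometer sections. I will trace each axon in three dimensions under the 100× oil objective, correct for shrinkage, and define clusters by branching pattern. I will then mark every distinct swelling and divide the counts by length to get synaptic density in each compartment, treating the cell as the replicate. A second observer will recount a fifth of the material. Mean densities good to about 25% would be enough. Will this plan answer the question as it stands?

The length side of your ratio looks sound. Complete series and good filling limit lost branches, tracing in three dimensions avoids foreshortening, and you correct for shrinkage. Defining clusters by branching also avoids the circularity of locating them by the swellings you then count. Ten cells, each supplying both compartments, could reasonably give the precision you want, depending on how much they vary.

The count is less secure, because a swelling is a change in axon diameter, and the synaptic specialization itself is below the resolution of your objective. A bouton may make one synapse or several, a swelling may simply contain a mitochondrion, and a synapse may sit on a stretch with no obvious enlargement. Your second observer can establish that swellings are recognized consistently, but both of you would miss the same invisible contacts.

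Would those errors fit within 25%? One synapse per distinct bouton is a reasonable approximation in terminal clusters. You cannot assume that it transfers to the linking segments, where a thicker shaft can conceal a small bouton and myelinated stretches can have irregularities without synapses. Where swellings are sparse, a few mistakes matter greatly. If a millimeter had twenty synaptic swellings and another ten synapses on smooth shaft, you would underestimate its density by a third. With accurate counts in the clusters, you would also exaggerate the ratio between compartments by half. Tracing more axon would leave that bias untouched.

Fortunately, your tissue is already osmicated and embedded in resin, so the same axons can be examined by serial electron microscopy. The correspondence may prove good enough, but I would not stake four months on it when the straight segments are the point of the project.

As it stands, the plan measures swelling density. Before making the full booking, trace sample stretches from both compartments in a few cells, then resection them and count their synapses, including along the smooth intervals. Use that comparison to establish a separate conversion for each compartment, and proceed if its uncertainty fits your tolerance.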